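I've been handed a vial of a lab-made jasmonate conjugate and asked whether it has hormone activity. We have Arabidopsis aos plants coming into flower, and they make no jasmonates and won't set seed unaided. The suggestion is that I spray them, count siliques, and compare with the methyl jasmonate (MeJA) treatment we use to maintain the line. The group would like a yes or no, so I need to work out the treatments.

Above all, I need a JA-Ile group, treated by the same route, in the same vehicle, at the same dose and on the same days as the candidate. JA-Ile is the known active hormone, yet homemade JA-Ile sprayed on aos gives essentially no siliques. Free jasmonic acid works poorly, and MeJA works reliably. With only MeJA for comparison, I could say no to a perfectly active conjugate.

Why would the hormone itself fail? Possibly a polar, nonvolatile conjugate doesn't get to the anthers in closed buds while they can respond. Low potency of homemade material isn't excluded either. I needn't settle that to choose my controls, since either way I have to see whether this setup detects an active conjugate.

First, I'll set up vehicle, candidate, JA-Ile and MeJA groups together. The MeJA plants get 440 µM in 0.1% Tween-20 daily for two weeks, in their own chamber so the vapor can't reach the rest.

Next, I'll count siliques and compare JA-Ile with MeJA before reading anything into the candidate. If MeJA alone works, I've learned only that the plants are rescuable.

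I won't let flower extracts stand in for that comparison. Sprayed conjugates and their metabolites turn up in the flowers of plants that stay sterile, and an extract can't tell me which cells were exposed at what stage.

If JA-Ile fails, I shouldn't bank on more compound or on dipping. Sprays at 500 µM essentially fail in aos, and in aos gh3.10 jar1 even 1 mM fails by spray or dip. There's no established fix, but I can try JA-Ile of verified potency inside the buds of a few plants and see whether pods follow.

I'll tell the group today that a podless candidate gets reported as inconclusive unless its matched JA-Ile control rescues reproducibly.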